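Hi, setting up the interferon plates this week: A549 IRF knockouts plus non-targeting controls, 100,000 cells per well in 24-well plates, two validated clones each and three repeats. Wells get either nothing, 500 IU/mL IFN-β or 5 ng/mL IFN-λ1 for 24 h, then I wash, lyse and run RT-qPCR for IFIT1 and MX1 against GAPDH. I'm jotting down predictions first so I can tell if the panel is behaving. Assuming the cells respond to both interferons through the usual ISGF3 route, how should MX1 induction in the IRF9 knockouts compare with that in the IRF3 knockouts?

The prediction follows from where each factor sits in the pathway. IFN-β and IFN-λ1 use different receptors, but both activate STAT1 and STAT2, which join IRF9 to form ISGF3. IRF9 provides the complex's recognition of the interferon-stimulated response elements in the MX1 promoter. IRF3 acts upstream, linking viral sensing to interferon production, so adding interferon directly bypasses it. With no transfection or infection in these wells, there should be little IRF3 activation anyway.

One concern is that a single 24-hour sample could miss differences if expression had levelled off in all lines. That could conceal a modest delay in a line with intact ISGF3. To erase this comparison, however, IRF9-deficient cells would have to catch up with a response that is typically tens to hundreds of times baseline or more, while lacking the complex that drives it. MX1 depends strongly on ISGF3, and IRF9-independent signalling is unlikely to supply more than a small residual response. Interferon also remains on the cells throughout, and MX1 is normally still well induced at 24 hours, so the time point suits this question.

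MX1 induction should therefore be abolished or very strongly reduced in the IRF9 knockouts with both interferons, while the IRF3 knockouts should induce it about as well as the non-targeting controls. IFIT1 should follow the same pattern. IFN-β will probably give the larger response at these doses, without changing the ranking. Basal MX1 may be lower in either knockout, so GAPDH-normalised expression is worth viewing alongside fold change. Strong induction in an IRF9 clone, or a large loss in an IRF3 clone, would be a reason to recheck that clone.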